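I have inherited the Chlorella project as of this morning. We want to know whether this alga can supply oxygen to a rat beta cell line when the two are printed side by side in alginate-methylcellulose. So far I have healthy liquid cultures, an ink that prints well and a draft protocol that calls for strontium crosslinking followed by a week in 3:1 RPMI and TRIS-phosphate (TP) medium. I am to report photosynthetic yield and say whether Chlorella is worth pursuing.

If I follow the draft, I could reject Chlorella because of how I handled it. Printed Scenedesmus can slowly die after going straight from strontium into this blend, and five minutes in TP beforehand prevents that. A brief dip does little. The mechanism is unknown and the rescue is established for just one strain, so I need to test it in ours.

I will make TP with 0.75 g/L sodium nitrate in place of ammonium chloride, crosslink for ten minutes in 70 mM SrCl₂, and divide the prints three ways. My main group will go under TP the moment the bath is off, stay for five timed minutes, and then enter the blend. A second group will enter the blend directly. Algae-only prints will remain in TP as my reference.

On days one, four and seven, I will note greening and calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence under light (F) and the saturating-pulse peak (Fm′). A weak early yield will send me to the oxygen probe before I call it failure. I will also stain the beta cells for viability in both co-culture groups.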